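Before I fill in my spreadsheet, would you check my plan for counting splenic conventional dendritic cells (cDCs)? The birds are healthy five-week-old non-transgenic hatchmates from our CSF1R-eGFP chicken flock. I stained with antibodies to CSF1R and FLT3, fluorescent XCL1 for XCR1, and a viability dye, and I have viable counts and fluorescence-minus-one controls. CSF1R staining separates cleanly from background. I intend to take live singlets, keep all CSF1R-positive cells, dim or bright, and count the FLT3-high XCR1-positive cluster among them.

Your plan is sound. An early gate causes trouble when eGFP stands in for CSF1R in transgenic birds, because something like a fifth of splenic cDCs show little reporter signal while carrying the usual amount of receptor. Your birds have no transgene, and your antibody detects the surface protein itself. Chicken cDCs express that protein, and your staining resolves it, so the mismatch does not arise.

Go ahead in the order you proposed. Use a generous leukocyte scatter gate, select singlets, and exclude dead cells, which can bind XCL1 without having its receptor. Keep the full CSF1R-positive range. On the next plot, place the XCR1 cutoff with the control lacking XCL1, and put the FLT3 cutoff at the bottom of the distinct bright cluster, so that weakly stained macrophage-like cells stay out.

For each spleen, divide the final event count by the number of all live singlets, then multiply by the viable cells recovered from that suspension. Enter the result as total cDCs, with no adjustment.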